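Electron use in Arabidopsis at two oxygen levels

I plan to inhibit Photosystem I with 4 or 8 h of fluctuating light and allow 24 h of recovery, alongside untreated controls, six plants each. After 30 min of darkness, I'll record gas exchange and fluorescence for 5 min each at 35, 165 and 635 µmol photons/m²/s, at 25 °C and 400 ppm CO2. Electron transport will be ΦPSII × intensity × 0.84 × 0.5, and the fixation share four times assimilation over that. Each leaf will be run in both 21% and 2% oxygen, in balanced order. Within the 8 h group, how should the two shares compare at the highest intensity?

At 21% oxygen and 400 ppm CO2, photorespiration consumes electrons and releases CO2, lowering net assimilation per electron. Reducing oxygen to 2% largely removes that cost. Photosystem I damage restricts electron supply, but leaves Rubisco's competition between CO2 and oxygen in place.

The fluctuating light and recovery could alter absorptance or excitation distribution, making 0.84 and 0.5 inaccurate. If Photosystem II actually received more than half the light, electron transport would be underestimated and the fixation share inflated. That matters for comparisons with untreated plants, but a persistent error cancels in the ratio of two shares from the same leaf. To erase the expected difference, the split would have to change by roughly a third or more between oxygen levels, well beyond a likely state transition in bright light.

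The dark period also closes stomata and deactivates carbon-fixation enzymes, so five-minute steps may not reach steady state. However, the final reading follows about fifteen minutes of illumination, and balanced order spreads carryover across both gases. Any remaining stomatal restriction lowers internal CO2 and favours photorespiration at 21%, tending to widen the difference. Incomplete induction could therefore affect the values without being likely to reverse their order.

Within the 8 h group at 635 µmol photons/m²/s, the fixation share should be clearly higher in 2% oxygen. Rough expectations are 0.7 to 0.9, against 0.4 to 0.6 in 21% oxygen. Respiration and other electron sinks should keep the true share below one, and the paired ratio will be more reliable than either absolute value.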